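Cells that are badly disturbed can stop showing the markers by which scientists find them.

In fly tissue subjected to prolonged, genetically triggered killing, a stress reporter seems to say that only survivors respond. A shorter insult, followed by recovery, reveals responses in dying cells too. Advanced death probably drains the reporter away.

In mice, the brain's immune cells are routinely collected by a surface protein, CD11b. When they develop without a regulator of their internal skeleton, some lose much of that protein, for reasons unknown. Either method can overlook the cells that have changed most.

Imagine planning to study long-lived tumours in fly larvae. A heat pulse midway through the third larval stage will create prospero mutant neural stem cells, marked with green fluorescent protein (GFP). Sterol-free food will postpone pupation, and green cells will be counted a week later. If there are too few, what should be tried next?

The mutation is permanent, but its green tag, like the reporter and the surface protein, needs replenishing. A low count could make surviving tumours seem to have melted away, prompting a needlessly stronger heat pulse.

In fact, these late-induced cells enter something like dormancy within about a week, and many lose GFP while retaining the stem cell protein Miranda. The next step is to stain whole nerve cords for Miranda, three and seven days after induction, and count every cell in the abnormal clusters, green or otherwise. If those counts also fall, test directly for death and differentiation.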